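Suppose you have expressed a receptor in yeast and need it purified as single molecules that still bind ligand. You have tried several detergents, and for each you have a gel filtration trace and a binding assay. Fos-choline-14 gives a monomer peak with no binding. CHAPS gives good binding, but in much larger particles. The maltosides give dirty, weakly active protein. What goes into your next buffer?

Use both detergents, with at least as much Fos-choline-14 as CHAPS by weight. Extract in 0.25% Fos-choline-14 plus 0.1% CHAPS, then run your columns in 0.1% of each. You will want to pile on the gentle detergent and withdraw the harsh one, but that brings the oligomers back. Fos-choline-14 supplies the micelles, so CHAPS can protect binding far below its own critical micelle concentration of about 0.5%. These numbers come from one receptor, MT1, so check that your own monomer peak binds ligand.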